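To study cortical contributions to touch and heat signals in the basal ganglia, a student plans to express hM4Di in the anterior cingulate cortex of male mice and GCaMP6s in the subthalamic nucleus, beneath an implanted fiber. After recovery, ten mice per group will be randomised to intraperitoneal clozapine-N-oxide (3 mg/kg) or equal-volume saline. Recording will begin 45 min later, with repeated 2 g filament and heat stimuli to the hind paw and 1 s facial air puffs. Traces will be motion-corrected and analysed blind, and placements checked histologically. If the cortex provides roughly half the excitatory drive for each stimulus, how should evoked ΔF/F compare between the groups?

I picture the mouse being restrained, injected and left to settle. Both groups share that stress, and much of it fades over 45 minutes. Meanwhile, hM4Di becomes engaged, reducing cingulate firing and transmitter release. Could the effect have worn off before recording? Suppression usually lasts a couple of hours or more, so an ordinary session should fall within it.

During the wait, the mouse also converts some clozapine-N-oxide to clozapine, which could dampen arousal in a way saline doesn't control for. At 3 mg/kg, I'd expect any such effect to be modest, well short of halving responses to heat or an air puff. A drug-treated group lacking hM4Di would secure the attribution, but I wouldn't change the prediction on that account.

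When the stimulus arrives, a subthalamic neuron receives weakened cingulate input alongside its remaining excitation, including thalamic and brainstem input. It should still respond, but less strongly. The proportion won't be exact, because hM4Di silences incompletely, spiking and GCaMP6s are nonlinear, and reduced tonic firing may lower baseline fluorescence. That baseline would have to fall by about half to conceal the effect, which seems unlikely in neurons that fire autonomously.

Taking the stated cortical share to come from the targeted cingulate region, I expect smaller evoked ΔF/F with clozapine-N-oxide for filament, heat and air puff alike. Responses should be roughly half the saline values if suppression is strong, and somewhat more than half if it is partial, with a clear residual response to each stimulus.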